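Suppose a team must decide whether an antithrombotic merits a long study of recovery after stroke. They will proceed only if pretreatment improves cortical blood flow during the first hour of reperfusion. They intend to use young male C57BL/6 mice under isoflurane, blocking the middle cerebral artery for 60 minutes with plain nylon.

1. Why might they abandon a useful drug?

Controls spontaneously regain roughly 85% of baseline flow, leaving little improvement to detect.

2. What would make the test informative?

A collagen-coated filament limits recovery to about a third. Inhibiting cathepsin G beforehand lessens this deficit, so it is partly preventable, though their drug may behave differently.

3. What should they do?

They should heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml collagen, and air-dry it to leave about 5 µg. They should prepare for roughly doubled infarcts and base their decision on this model.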